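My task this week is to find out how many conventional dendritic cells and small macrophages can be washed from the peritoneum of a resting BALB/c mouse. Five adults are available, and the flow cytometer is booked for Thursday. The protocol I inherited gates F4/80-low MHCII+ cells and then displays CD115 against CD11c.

I cannot let CD115 decide lineage, because the CD115+ CD11c+ quadrant contains apparent dendritic cells alongside monocyte-derived macrophages. Calling them all macrophages would shortchange the dendritic count, and CD64 or CD206 would not untangle them.

After cold surface staining, I will fix, permeabilize and stain RELMα, gating against a fluorescence-minus-one control. In each mouse, that quadrant's RELMα+ cells join the CD115-only macrophages, and its RELMα− cells join the CD11c-only dendritic cells. Support for this is limited to small steady-state experiments, so confirming those dendritic cells would mean testing their need for Flt3L.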